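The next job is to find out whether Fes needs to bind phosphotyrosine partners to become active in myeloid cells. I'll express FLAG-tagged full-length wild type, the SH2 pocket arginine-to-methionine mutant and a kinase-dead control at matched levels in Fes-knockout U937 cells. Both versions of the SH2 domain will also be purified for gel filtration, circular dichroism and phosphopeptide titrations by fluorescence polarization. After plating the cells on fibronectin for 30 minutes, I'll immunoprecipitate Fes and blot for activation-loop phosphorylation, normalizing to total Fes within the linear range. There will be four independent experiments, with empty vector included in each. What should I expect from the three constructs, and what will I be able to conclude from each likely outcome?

I expect wild type to show activation-loop phosphorylation on fibronectin, kinase-dead to show little, and empty vector to show none. Fibronectin also activates Src-family kinases, so a substantial kinase-dead signal would mean that the blot partly reports another enzyme's work. Matched expression and normalization should exclude abundance effects, and the FLAG tag is common to all three constructs.

The pocket mutant will probably be reduced, and that is the outcome I risk overreading. Besides binding partners, the Fes SH2 domain packs against the kinase's N-terminal lobe and stabilizes its active conformation. Replacing a buried arginine could disturb that support, lowering activity whether or not any partner is present. Normal gel filtration and circular dichroism, with lost peptide binding, would show that the isolated domain is folded and cannot bind. They cannot test an interface with a kinase domain that is absent. I don't know that the mutation damages this contact, but either explanation would give the same blot.

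If the mutant instead matches wild type, with binding abolished and kinase-dead blank, the reading is simpler: pocket binding is dispensable for autophosphorylation at this time point and expression level.

I'll keep the cell experiment and add one comparison, purifying wild-type and mutant SH2-kinase fragments, dephosphorylating them, and measuring initial rates on a simple substrate with no SH2 docking site, at low enzyme concentration. If their basal activities match while the mutant fails in cells, I can reasonably conclude that activation on fibronectin depends on phosphotyrosine binding, through either recruitment or allostery. If the mutant is already impaired without partners, I can say only that an intact SH2 domain is needed.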